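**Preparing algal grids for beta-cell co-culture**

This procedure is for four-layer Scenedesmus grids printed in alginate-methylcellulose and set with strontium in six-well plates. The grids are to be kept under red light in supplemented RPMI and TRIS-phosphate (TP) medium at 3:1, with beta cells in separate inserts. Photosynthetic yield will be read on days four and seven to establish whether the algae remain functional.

1. Prepare TP with 0.75 g/L sodium nitrate replacing ammonium chloride, which in practice harms mammalian cells.
2. Set the grids in 70 mM SrCl₂ for ten minutes, then aspirate.
3. Cover them with TP immediately. Grids put straight into co-culture medium look fine, but fail to grow and lose measurable photosynthesis within four days.
4. Wait five minutes by a timer, because merely rinsing saves only about a fifth of normal yield.
5. Replace the TP with co-culture medium, which the algae can now tolerate.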